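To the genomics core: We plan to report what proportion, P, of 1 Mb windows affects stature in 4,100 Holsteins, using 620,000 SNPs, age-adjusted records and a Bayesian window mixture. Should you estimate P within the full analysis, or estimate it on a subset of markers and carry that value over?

Your model would be counting useful groups of predictors with far more predictors than observations. Even an irrelevant group can then look useful, probably because it has enough members to fit noise. With about 150 SNPs per cow, a common effect variance could admit nearly every window, making stature seem to involve the whole genome. Window-specific variances would just leave P near its starting value.

We recommend your second route. We would estimate P on about 50,000 evenly spaced SNPs, with a common variance, about ten SNPs expected per included window, and chains started at 0.04 and 0.4. Since the support comes only from simulations, we would also check that a known P can be recovered on your genotypes. If it can, we will fix P at the pilot's posterior mean and fit all 620,000 SNPs in the same windows, expecting two per included window and recalculating the variance prior.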